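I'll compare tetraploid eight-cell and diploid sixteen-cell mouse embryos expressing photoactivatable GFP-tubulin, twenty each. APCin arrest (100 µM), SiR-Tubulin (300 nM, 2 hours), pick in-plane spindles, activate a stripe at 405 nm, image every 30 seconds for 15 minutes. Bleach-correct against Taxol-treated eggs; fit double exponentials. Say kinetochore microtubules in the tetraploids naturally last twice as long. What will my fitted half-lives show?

The first comparison is between turnover and the recording window. As rough estimates, non-kinetochore microtubules have half-lives below a minute, and diploid kinetochore microtubules about 3 to 5 minutes. Doubling gives 6 to 10 minutes, so 15 minutes captures about 65 to 80% of the tetraploid slow decay across 31 frames. That is adequate. Fits would become poorly constrained, and sensitive to the bleach correction, only if half-lives approached or exceeded the window.

SiR-Tubulin is taxane-derived and could stabilise microtubules. However, 300 nM is modest beside roughly 10 to 20 µM cellular tubulin, and although the probe can accumulate, it stabilises much more weakly than its parent drug. Both groups receive the same exposure, so mild slowing would shift absolute values while largely preserving the ratio. Hiding a twofold difference would require the dye to dominate turnover, which is unlikely at this dose.

The fitted slow half-life should therefore be about twice as long in tetraploids, for example 8 minutes against 4, and twenty embryos per group should resolve that. The fast half-life should be similar between groups, though less precisely measured at 30-second intervals. The absolute values will describe APCin-arrested, dye-labelled spindles.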